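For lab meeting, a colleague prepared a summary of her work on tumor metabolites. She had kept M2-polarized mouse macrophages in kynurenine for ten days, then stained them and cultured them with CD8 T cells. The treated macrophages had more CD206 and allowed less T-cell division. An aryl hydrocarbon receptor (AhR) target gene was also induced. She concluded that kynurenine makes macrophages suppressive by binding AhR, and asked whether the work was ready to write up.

The phenotype is worth reporting, but the active molecule has not been identified. Target gene induction shows only that AhR was engaged. During such a long incubation, macrophages metabolize kynurenine to quinolinate, the more likely mediator.

She needs six groups: vehicle, kynurenine and equimolar quinolinate, each in control and kynureninase-knockout cells. UPF648, which inhibits an earlier enzyme, can substitute for the knockout. She should read CD206 and suppression around days six and ten, and confirm by mass spectrometry that the block depletes quinolinate. Conversion is supported if quinolinate acts earlier and remains effective in blocked cells where kynurenine fails. Should kynurenine remain effective too, direct signaling or another branch becomes the better explanation.

If quinolinate does restore the response, she can test the working model, in which it stimulates NMDA receptors and the resulting loss of Foxo1 releases PPARγ. Support for that receptor comes chiefly from drugs, so she should pair antagonists with knockdown. AhR may yet play a part, but her present experiment cannot assign it one.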